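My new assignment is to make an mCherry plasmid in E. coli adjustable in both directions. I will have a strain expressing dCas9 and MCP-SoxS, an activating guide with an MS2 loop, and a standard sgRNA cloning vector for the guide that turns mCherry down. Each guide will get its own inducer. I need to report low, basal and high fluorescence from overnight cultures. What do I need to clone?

The standard vector is tempting, but it would cost me the high setting. A plain sgRNA and a scaffold RNA aimed at the same gene give very weak activation, even with the sgRNA uninduced. Inducing the sgRNA also suppresses activation when it has no target at all.

Could I just trim it by four bases? That would remove the targetless effect, but leave almost no activation on a shared gene, which is exactly my case.

I will copy the activator's MS2 scaffold onto the repressing guide instead, since that restores activation. Bound downstream of the promoter, it will lower mCherry even though it brings SoxS along. I must measure how far, because it may not equal a plain guide.

Labs don't all agree on these effects, so I also need mCherry without the repression site. Both plasmids get no inducer, each inducer and both. I am looking for similar activation in the two while the repressor is uninduced, and no loss in the control when I induce it. I'll clone the matched guides and that control.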